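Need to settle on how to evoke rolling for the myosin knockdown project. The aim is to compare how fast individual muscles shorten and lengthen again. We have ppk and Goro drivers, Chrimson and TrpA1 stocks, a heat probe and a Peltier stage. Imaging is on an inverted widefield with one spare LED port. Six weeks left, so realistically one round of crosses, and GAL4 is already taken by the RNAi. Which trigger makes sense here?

Use the heat probe. It needs no extra transgenes, so your one cross can be muscle GAL4 to the RNAi, and it comes in from above, leaving the inverted light path clear. Assuming your ppk and Goro drivers are GAL4 lines, adding either would put RNAi in the neurons and UAS-Chrimson or TrpA1 in the muscles.

1. Set up knockdown and matched control RNAi crosses now, with a muscle marker if your driver stock carries one. Rear sets at 25 and about 21 °C, since strong myosin knockdown can kill or immobilize larvae.
2. Practice on spare third instars on a barely moist coverslip at 4x to 5x. Check that you capture both shortening and lengthening, and try another probe site if either is scarce.
3. Touch the probe, at about 46 °C, to one side of A4 to A6. Withdraw when rolling starts, or after 10 seconds. Keep sites consistent across genotypes, since larvae tend to roll toward the stimulated side.
4. Record at 50 to 100 frames per second, aiming for 15 to 20 larvae per genotype. Measure shortening and lengthening separately, as muscles rotate out of view, and count nonrollers too.

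The Peltier is the fallback if the probe disturbs imaging, but it may block the light path, and warming the whole animal changes muscle kinetics. Chrimson is better only if you already have LexA and LexAop versions that fit into that single cross. In that case choose Goro, which can give views of both phases. Activating ppk neurons through the objective shows mostly shortening, probably because the nearer nociceptors are driven harder.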